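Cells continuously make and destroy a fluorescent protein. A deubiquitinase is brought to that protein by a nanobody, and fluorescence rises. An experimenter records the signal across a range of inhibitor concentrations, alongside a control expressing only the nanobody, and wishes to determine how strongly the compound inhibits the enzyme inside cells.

Binding alone can stabilize a reporter. Write the signal schematically as S = B + aC, where B is the dead fusion's signal, C is the catalytic contribution and a is the fraction of activity remaining. Complete inhibition therefore removes only C/(B + C) of the signal.

Tight tethering pushes B above the nanobody-only control and nearly to the maximum, so this fraction approaches zero. Subtraction cannot enlarge C. Instead, lower B with one interface mutation, such as R35Q in vhhGFP4. Confirm at matched expression that the dead fusion dims while the active fusion still outperforms untethered enzyme.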